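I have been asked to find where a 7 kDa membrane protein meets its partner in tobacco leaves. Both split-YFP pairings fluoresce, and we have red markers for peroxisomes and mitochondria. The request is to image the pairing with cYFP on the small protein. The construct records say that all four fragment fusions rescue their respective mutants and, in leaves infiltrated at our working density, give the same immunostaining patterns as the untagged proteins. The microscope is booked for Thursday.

Is one pairing enough here? It would worry me if fluorescence were our only evidence that the constructs behave. Either YFP fragment outweighs this protein and could obstruct a targeting signal, so two bright pairings can label different organelles. With untested fusions, I would image both against every marker, move the tag to the other end, and vary expression.

But the records cover these exact fusions at the density I will use. They function, and they go where the untagged proteins go. That answers the concern about tags diverting them, so I will use the requested pairing.

I will prepare one mix with each marker, along with negative and single-fluorophore controls, and infiltrate on Monday at our working density. On Thursday I will image live tissue and measure Pearson and thresholded Manders coefficients in about ten regions, checking significance by Costes randomization. Short movies will show whether the YFP travels with an organelle or merely passes it. After three independent experiments, I will report where the complex appears.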